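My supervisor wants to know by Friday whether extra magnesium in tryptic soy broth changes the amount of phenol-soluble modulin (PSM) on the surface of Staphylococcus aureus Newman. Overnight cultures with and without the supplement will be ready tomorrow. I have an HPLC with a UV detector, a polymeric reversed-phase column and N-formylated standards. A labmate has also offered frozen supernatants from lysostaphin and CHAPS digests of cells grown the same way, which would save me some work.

The frozen samples are tempting, because a digest sounds as though it should contain everything. Yet cleared lysates give less PSM than washes of intact cells, despite being richer in protein. Adsorption to released proteins or lipids could explain that, but it remains a guess. I cannot use those tubes as totals, or subtract a wash from them to get the intracellular share. I need tomorrow's cells, unbroken.

First I'll spin down 5 ml of each culture. I'll analyze the medium too, because only about a tenth to a fifth of recovered PSM is on the surface, and a change there could be redistribution.

Each pellet gets 300 µl of 6 M guanidine hydrochloride, 10 minutes of vortexing and 5 minutes at about 20,000g. Water or concentrated sodium chloride would not remove the peptides. CHAPS would, but guanidine is easy on the column.

Next I'll dry the supernatant, add 1 ml of 40% acetonitrile to extract it, and centrifuge. I'll dry 800 µl, bring it up in 300 µl of water, clarify it and load 100 µl.

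The run uses 0.1% trifluoroacetic acid at 1 ml/min, with detection at 215 nm. I'll stay at 50% acetonitrile for about 32 minutes to separate PSMα1 from δ-toxin, then climb to 90% over 18 minutes. Each peak gets its own standard curve, and each mass is divided by 5 × 0.8 × 1/3, or 1.33 ml.

A lysate is still useful as my breakage control on SDS-PAGE. At equal cell equivalents, washes from both broths should show fewer bands.

The evidence for the lysis loss is limited, so I won't assume its size in Newman. If anyone needs that figure, I'll compare intact and digested halves of a fresh pellet and re-extract the debris with guanidine to look for missing peptide.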